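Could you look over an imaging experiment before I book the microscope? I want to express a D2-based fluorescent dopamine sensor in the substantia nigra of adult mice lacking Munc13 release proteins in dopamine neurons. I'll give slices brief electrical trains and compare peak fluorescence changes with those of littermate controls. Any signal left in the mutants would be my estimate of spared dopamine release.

What catches my eye is an unselective electrode paired with a sensor that also responds to norepinephrine. When the readout is D2 receptor current, nigral slices from these mutants reversibly lose about half their response to the α2 adrenergic agonist UK14,304, while controls lose about a sixth. Suppression of norepinephrine axons is the suspected reason. Those fractions aren't established for imaging, but a similar contribution would inflate your estimate.

Test several slices per genotype. Average three stable responses, perfuse 1 µM UK14,304 for eight minutes, and average three more. Replace it with 1 µM idazoxan, an α2 antagonist, for eight minutes and take a final three.

An unchanged signal lets you use your planned comparison. If the signal falls and stays down, look for bleaching or slice decline with a vehicle run. If it falls and returns, call that portion α2-sensitive, and put both the baseline and drug-resistant fluorescence amplitudes for each genotype in your figure.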